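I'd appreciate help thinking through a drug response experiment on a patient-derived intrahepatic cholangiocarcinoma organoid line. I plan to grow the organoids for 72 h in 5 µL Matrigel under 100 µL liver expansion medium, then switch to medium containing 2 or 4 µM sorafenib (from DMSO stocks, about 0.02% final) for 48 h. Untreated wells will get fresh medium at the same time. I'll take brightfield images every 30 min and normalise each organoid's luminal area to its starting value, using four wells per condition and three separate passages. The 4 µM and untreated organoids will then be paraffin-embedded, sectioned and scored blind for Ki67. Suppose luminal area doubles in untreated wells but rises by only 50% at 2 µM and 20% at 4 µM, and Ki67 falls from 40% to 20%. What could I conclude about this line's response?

Let's start with what each readout responds to. Luminal area reflects cell number, but also fluid secretion and stretching of the wall. If sorafenib only reduced secretion, we would see smaller lumens with roughly unchanged Ki67. Instead, the fraction of cycling cells halves, and that measurement does not depend on how inflated the organoids are. Fluid effects could alter the size of the area response, but they are a poor explanation for both results together.

Next we should consider the solvent, since the untreated wells lack DMSO. If sorafenib did nothing, 0.02% DMSO, roughly 3 mM, would have to remove 80% of the area gain and halve Ki67 within two days. That concentration is fivefold below the commonly tolerated 0.1%, and marked growth inhibition usually needs something approaching 1%. If both doses contain the same DMSO concentration, it also cannot explain the difference between them. A matched vehicle well is worth including, but we should expect it to resemble the untreated wells.

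Could cell death contribute? It could reduce expansion, and neither measurement excludes it. However, the organoids still enlarge, and Ki67 scored among intact nuclei shows that fewer of the surviving cells are cycling. Cleaved caspase-3 staining on spare sections would tell us whether killing accompanies that change.

We can conclude that sorafenib inhibits this line's growth in a dose-dependent way under these conditions, with reduced proliferation demonstrated at 4 µM. Area gain falls by 50% at 2 µM and 80% at 4 µM, while the Ki67-positive fraction halves at the higher dose. This supports a partial antiproliferative response in vitro, without establishing a precise IC50, the responsible kinase or the patient's clinical response.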